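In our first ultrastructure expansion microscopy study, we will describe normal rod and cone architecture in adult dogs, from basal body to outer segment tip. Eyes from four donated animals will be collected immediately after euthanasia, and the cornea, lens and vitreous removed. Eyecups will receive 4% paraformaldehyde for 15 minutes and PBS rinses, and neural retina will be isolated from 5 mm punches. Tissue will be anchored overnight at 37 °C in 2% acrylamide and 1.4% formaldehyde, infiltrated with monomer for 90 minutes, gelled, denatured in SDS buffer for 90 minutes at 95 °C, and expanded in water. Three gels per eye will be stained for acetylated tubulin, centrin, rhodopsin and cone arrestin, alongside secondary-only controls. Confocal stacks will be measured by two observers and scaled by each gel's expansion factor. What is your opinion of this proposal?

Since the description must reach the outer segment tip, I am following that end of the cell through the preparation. Is 15 minutes of paraformaldehyde enough to hold it together? The cilium has a sturdy microtubule core, but the outer segment is mostly stacked membrane and may need more stabilizing. Longer fixation might also restrict expansion, so principles alone cannot settle this. Limited experimental evidence in dog retina indicates that 15 minutes leaves outer segments badly damaged and unevenly swollen, whereas about a day preserves them better and still allows roughly fourfold expansion.

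Unchanged, the protocol would probably show crisp basal bodies and cilia beneath bloated, broken outer segments. The cilia would suggest a successful preparation, and in a first study the distortions could be reported as natural variation in canine rods and cones.

I would fix the eyecups in 4% paraformaldehyde for 3 hours, then 2% for 24 hours, before punching. In the first eye, I would also compare rhodopsin and cone arrestin outlines with an unexpanded section, looking for swelling or breaks.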